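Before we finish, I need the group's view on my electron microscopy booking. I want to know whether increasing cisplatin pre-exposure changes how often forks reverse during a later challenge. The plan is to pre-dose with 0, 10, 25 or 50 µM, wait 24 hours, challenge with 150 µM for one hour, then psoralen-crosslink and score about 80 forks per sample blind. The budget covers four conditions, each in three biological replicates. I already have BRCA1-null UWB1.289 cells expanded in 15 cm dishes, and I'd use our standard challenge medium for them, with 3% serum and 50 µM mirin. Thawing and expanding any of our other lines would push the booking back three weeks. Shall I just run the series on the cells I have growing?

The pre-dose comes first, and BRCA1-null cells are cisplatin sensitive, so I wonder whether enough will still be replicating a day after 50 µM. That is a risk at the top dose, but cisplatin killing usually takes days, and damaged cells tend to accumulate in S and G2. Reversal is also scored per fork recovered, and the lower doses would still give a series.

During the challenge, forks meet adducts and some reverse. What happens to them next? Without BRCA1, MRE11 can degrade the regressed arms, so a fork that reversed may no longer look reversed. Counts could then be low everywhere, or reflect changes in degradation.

The mirin in the medium is meant to prevent that, so I need to consider what a count made with it would mean. Suppose all four doses gave the same frequency. Pre-exposure might do nothing, or it might steer forks into another route, such as repriming, that mirin also disturbs. With the inhibitor in every dish, I couldn't tell which.

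Nothing in the plan says whether the second possibility is real. That takes experimental data on these cells, in which mirin restores reversed forks after a pre-dose even when there is no detectable degradation to block, and also reduces gaps behind forks. The mechanism is unsettled and the evidence narrow, but it applies to this very line. A fiber assay on pre-dosed cells, with and without mirin and S1 nuclease, is a small way to check for that effect on gaps.

Since these cells give an ambiguous count with or without the drug, I'd move the booking and expand BRCA1-complemented cells, which protect their own reversed forks. I'd keep the four pre-doses, the 150 µM challenge and three replicates, and leave mirin out. Any fall may be modest, so I'd record internal gaps on each scored fork as supporting evidence.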